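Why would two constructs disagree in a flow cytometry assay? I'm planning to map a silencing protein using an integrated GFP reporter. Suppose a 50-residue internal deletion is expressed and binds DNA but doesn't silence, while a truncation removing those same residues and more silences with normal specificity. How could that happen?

An internal deletion can knock out activity residing in a neighboring segment it leaves intact. That's established for one adenoviral E1A activity, using reporters in one cell line. The neighbor might be distorted, or the protein misdirected, but neither idea has been tested. Your truncation would show the residues are nonessential without revealing why the deletion failed.

To locate silencing, tile the region and both flanks with short deletions and compare with your working fragment. Give inactive tiles, especially between domains, same-length scrambled replacements, checking each activity. Treat rescued segments as probable spacers.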